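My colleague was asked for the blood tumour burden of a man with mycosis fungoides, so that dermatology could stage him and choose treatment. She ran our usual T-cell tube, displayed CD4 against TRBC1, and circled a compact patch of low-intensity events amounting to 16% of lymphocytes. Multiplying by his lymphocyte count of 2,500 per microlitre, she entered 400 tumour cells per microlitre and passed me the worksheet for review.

The multiplication is correct, but nothing yet shows that these are tumour cells. With TRBC1 as the only isoform stain, benign T cells commonly form a dim patch, and a lymphoma diagnosis does not prevent that. Counting the patch could raise his blood stage wrongly. It could also miss tumour cells lying elsewhere.

I would withdraw the 400 and describe the subset as indeterminate for clonality. She should then exclude γδ cells and look for an abnormal CD4 population without using TRBC1, for example through loss of CD7 or CD26. A new tube containing both TRBC1 and TRBC2 should supply at least 200 events in that gate, with normal T cells resolving into two groups.

A TRBC2-to-TRBC1 event ratio under 0.18 or over 5.7 demonstrates restriction. Weak or missing surface CD3 or TRBC calls for cytoplasmic staining. Without TRBC2, she can seek Vβ or TCR rearrangement testing.

If an abnormal population is confirmed, its fraction of lymphocytes multiplied by 2,500 gives the count dermatology needs.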